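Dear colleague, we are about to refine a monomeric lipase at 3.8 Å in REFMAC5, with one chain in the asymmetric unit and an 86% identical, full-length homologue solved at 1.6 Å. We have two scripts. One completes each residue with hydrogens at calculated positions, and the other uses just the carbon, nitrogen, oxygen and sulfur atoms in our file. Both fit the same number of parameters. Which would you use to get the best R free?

The equal parameter count makes this look like a choice between more information and less at the same price. But that count only says how many things the program may adjust. Two models with equal freedom can settle in different places, and the more physically complete one needn't predict unseen data better.

The extra detail in your first script is its riding hydrogens. At resolutions worse than 3 Å, REFMAC5 usually gives an R free about half a percentage point higher with them. The explanation isn't known, and newer versions may differ, but the fuller model is likely to lose you a little agreement with the free reflections.

Take the second script, and write MAKE HYDROGEN NO into it so that nothing depends on a default. Let the program choose the X-ray weight. Run 40 cycles with ProSMART restraints from your homologue, then pass the output to a 20-cycle job in which jelly-body restraints, at sigma 0.01, replace them.

This advice concerns R free and says nothing about clashscore. If bad contacts persist, run a matched pair with and without hydrogens, and decide whether any relief is worth the small penalty you should expect.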